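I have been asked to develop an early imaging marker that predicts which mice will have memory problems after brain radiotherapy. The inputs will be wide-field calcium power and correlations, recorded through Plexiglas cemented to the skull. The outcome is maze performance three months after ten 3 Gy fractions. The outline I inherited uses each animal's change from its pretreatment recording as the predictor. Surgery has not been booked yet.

Those change scores require a window during irradiation, and X-rays can degrade that assembly. My predictor might learn window damage, which would track treatment and therefore appear to predict memory. Shams won't rescue it, since their windows go unexposed.

I'll irradiate first and implant afterwards. Instead of individual baselines, I'll express features relative to separate unirradiated mice of the same age, implanted and imaged alongside. The damage is poorly documented, so I'll also compare brightness and vessel sharpness across groups at fixed settings before fitting anything.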